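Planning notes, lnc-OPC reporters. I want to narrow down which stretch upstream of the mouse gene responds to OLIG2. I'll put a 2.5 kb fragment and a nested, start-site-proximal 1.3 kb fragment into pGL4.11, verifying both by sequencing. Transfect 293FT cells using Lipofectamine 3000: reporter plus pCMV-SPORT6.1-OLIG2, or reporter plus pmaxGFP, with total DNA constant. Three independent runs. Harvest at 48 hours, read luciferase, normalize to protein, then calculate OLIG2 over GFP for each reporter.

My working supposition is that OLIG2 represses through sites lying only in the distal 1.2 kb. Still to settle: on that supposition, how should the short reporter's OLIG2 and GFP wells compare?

If OLIG2 represses only through the distal 1.2 kb, then my 1.3 kb fragment has lost every site that matters. It should still contain the core promoter, so it should make luciferase, but OLIG2 would have no specific way to turn it down. What I need to consider is whether the two effector plasmids could separate the wells for some other reason.

My first thought is competition for transcription and translation machinery. Both effectors use a CMV promoter and total DNA is constant, which balances much of that burden. The match is imperfect, because the SPORT6 backbone carries an SV40 origin and can be amplified in 293FT cells, and abundant OLIG2 could also tie up cofactors. Either might shift the short reporter somewhat. To hide the distinction I'm after, though, the general suppression would have to dwarf the site-specific repression or push both reporters to background. I have no particular reason to expect that, and a shared effect should appear in both reporters' ratios, so comparing them largely accounts for it.

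I also wonder about normalizing to protein, which corrects for cell mass but not for DNA delivery. With the same lipid, the same DNA amount and readily transfected cells, I expect that mainly to add scatter. The short fragment may have a different basal activity from the long one, but that cancels in its own OLIG2 over GFP ratio, provided the signal is comfortably above background.

So on my supposition, the short reporter should give about the same luciferase per unit protein in the OLIG2 and GFP wells, a ratio near 1, while the 2.5 kb reporter's ratio should fall clearly below it. That pattern would show that the distal 1.2 kb is needed for the response, though it wouldn't by itself establish direct OLIG2 binding there.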